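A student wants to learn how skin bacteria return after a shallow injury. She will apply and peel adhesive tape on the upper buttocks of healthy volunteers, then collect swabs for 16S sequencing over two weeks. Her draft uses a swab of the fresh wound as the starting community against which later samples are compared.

Why is her starting sample unsuitable?

By about 15 strips, bacterial DNA becomes undetectable. The swab would probably fail or reflect contaminants, understating recovery.

What should she sample instead?

She should swab separate patches on one buttock after 0, 5 and 10 strips, using 10 as the deep baseline. On the other, she should make one 15-strip wound per follow-up and swab each only once.

Will those counts always work?

No, results vary between labs. She should first use 16S qPCR to find the deepest level reliably above blanks.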